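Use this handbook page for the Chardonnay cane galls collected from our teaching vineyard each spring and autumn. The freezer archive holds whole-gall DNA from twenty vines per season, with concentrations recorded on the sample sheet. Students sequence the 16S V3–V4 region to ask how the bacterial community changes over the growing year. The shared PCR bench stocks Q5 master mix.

1. Order the reverse primer with a 3′-terminal chloroplast mismatch and a phosphorothioate bond joining its last two bases. The mismatch suppresses otherwise dominant chloroplast reads, and the bond stops Q5 from editing it away.
2. If your primer is unprotected, use non-proofreading Taq, which leaves the mismatch intact.
3. Sequence a few extracts from each season alongside standard-primer controls, because success varies from lab to lab.
4. Budget provisionally for 30–90% bacterial reads only once chloroplast is almost gone. Mitochondria still amplify and account for most of the rest.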